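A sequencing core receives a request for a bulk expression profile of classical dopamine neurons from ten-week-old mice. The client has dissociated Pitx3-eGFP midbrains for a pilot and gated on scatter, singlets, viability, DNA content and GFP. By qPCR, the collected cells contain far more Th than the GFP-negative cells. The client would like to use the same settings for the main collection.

Question 1. Does the pilot establish that these are dopamine neurons?

No. Pitx3 also labels healthy Dat-low neurons that pass all those gates, and roughly half are non-dopaminergic. Although only about a tenth of labelled cells in tissue, the Dat-low group can outnumber the rest after adult isolation. Even that mixture would show strong Th enrichment.

Question 2. What should change in the collection?

Require a Dat-Cre-driven red reporter alongside GFP, and state that this omits Th-positive, Dat-low subtypes. Without that cross, index-sort and sequence individual cells, then combine each animal's counts from clusters co-expressing Th, Slc18a2 and Slc6a3 (Dat). A GFP-only pool should be called Pitx3-expressing neurons.

Question 3. How should the core verify its sample?

Examine an aliquot cell by cell for Th-negative neurons expressing Nxph4 and Slc17a6, or Gad2 and Slc32a1. Also score reporter, TH and Slc6a3 in age-matched sections throughout the midbrain, including its midline. Compare each group's sorted share, s, with its tissue share, t, using relative recovery [s/(1−s)]/[t/(1−t)]. Values above one mean over-recovery. The expected bias rests on limited evidence, so measure it locally and take abundances from the sections.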